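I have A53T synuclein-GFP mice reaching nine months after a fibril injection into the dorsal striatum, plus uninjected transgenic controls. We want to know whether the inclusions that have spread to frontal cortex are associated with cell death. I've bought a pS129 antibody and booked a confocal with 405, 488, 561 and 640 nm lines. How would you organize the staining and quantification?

A minority of inclusions in these mice lack pS129, and their cells often have pyknotic nuclei. Making your antibody a condition for counting would therefore preferentially drop dying cells.

Pick fields and inclusions on GFP alone, accepting bright, compact or flame-like shapes above cutoffs from your controls. Assign nuclei in z-stacks, then make separate passes for pyknosis, pS129 and cell type, keeping unmarked cells. In ascending wavelength, your channels should be DAPI, GFP, a rotating NeuN, GFAP or Iba1 stain, and pS129.

Give the astrocyte stain particular attention. Astrocytes may house most late inclusions and live for months with them, against roughly a week for neurons, so little overall pyknosis would not establish that neurons are safe. Spread from striatum is slower than after cortical injection, so check burden and host types in pilot sections.

For every animal, report the pyknotic share of all inclusion-bearing cells, subdivided by cell type and pS129. That also tests the pyknosis link, which remains qualitative. Back up negative calls with anti-GFP in another channel, ubiquitin and TUNEL.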